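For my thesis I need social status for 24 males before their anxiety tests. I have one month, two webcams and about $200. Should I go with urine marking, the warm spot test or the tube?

Go with the tube. It is cheap, needs no tracking and ranks every animal within your month. I'm assuming your males live in stable groups, such as six cages of four, and have been together for at least two weeks.

Buy clear acrylic tubing 30 cm long and about 3 cm in internal diameter, narrow enough that adults cannot pass or turn. It should cost $20 to $30. Film from the side with one webcam.

- In week one, mark tails, weigh the mice and handle them daily. On the last two or three days, give each ten crossings, alternating ends.
- In weeks two and three, test every pair of cagemates daily. Six cages of four means 36 matches, or about two hours. Release both mice when they meet in the middle, and score the first with all four paws out as the loser. Randomize order, balance sides, clean between matches and rerun any two-minute stalemate later.
- In week four, allow two or three days of rest before the anxiety tests, so that you aren't measuring a fresh defeat. Have someone code the videos so you can score them blind.

Accept a cage's ranking once it holds for four consecutive days. Middle ranks tend to wobble most, so decide beforehand to fall back on top versus bottom, and account for cage in your analysis. Give all cages the same number of test days to equalize experience.

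The warm spot is your best second measure, and the better choice if mice refuse the tube. Put cagemates on an ice-cooled floor with one warm patch big enough for a single mouse, and score occupancy for 20 minutes. Run it after the anxiety tests, since cold is a stressor.

Urine marking is best for separating dominant from subordinate within a pair. It needs only filter paper, a mesh divider and a UV flashlight, but resolves middle ranks poorly.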